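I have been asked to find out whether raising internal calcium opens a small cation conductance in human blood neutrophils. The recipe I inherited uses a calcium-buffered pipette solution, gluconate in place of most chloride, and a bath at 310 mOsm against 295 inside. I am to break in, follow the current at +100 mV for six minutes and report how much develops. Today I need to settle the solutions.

I should keep 100 µM NPPB in the bath from the start. Washing pipette solution into a neutrophil is enough to open its LRRC8A anion channels, with no swelling needed, so those extra 15 mOsm will not protect me. Nor will gluconate, which permeates well enough to give a slowly rising outward current that I might credit to calcium. Perforated patch would avoid this, but could not deliver my calcium buffer. Since NPPB can affect cation channels, I will test it separately in perforated cells, raising their calcium by another route.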